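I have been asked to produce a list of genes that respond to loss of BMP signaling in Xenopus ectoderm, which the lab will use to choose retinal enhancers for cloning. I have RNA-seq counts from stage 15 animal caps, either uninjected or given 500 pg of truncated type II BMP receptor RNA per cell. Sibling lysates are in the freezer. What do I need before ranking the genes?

My list will only mean "BMP-responsive" if Activin/Nodal signaling survived. This receptor can suppress Smad2 while BMP is only partly blocked, and losing both favors retina, so we could clone the wrong enhancers.

I will blot those lysates first, for phospho-Smad1/5/8, phospho-Smad2, both totals and a loading control. Provided the totals hold steady, remaining activity is the treated phospho/loading ratio divided by the control ratio. Labs disagree about this cross-inhibition, so I need our own measurement.

If Smad2 activity is down, I will test 0, 30, 60, 125, 250 and 500 pg in three clutches. We should resequence at the strongest BMP inhibition that leaves phospho-Smad2 within control variation, alongside control, 100 µM SB431542 and combined treatments. There may be no such dose. Then I must switch reagents or label the list as responses to dual inhibition.

Should anyone borrow this for human work, I will ask for cultures with and without Activin/Nodal inhibition, since prolonged double blockade can repress eye-field genes in adherent embryonic stem cells.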